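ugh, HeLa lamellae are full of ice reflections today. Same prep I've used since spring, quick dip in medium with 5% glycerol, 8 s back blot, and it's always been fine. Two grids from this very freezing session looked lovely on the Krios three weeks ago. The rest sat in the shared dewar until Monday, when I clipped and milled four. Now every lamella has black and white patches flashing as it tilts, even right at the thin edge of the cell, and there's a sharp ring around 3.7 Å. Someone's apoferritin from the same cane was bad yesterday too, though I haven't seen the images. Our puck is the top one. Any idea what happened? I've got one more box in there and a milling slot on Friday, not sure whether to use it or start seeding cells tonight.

Seed cells tonight. Your grids most likely warmed up in storage, probably when the nitrogen dropped below the top puck. The two good grids argue against a freezing problem, as does crystalline ice at the thin cell edge, which vitrifies most easily. The flashing patches and 3.7 Å ring fit vitreous ice that crystallized after warming above roughly minus 135°C. The apoferritin points the same way, if it was bad for the same reason.

Ask for those images and the dewar's fill log, and find out whether anyone left the cane out while hunting for a box. Check the level now, though a full dewar today doesn't exclude a missed fill. Move your box lower or into another dewar, and warn the other users.

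The runner-up is warming on Monday, during clipping, transfer or milling, since all four grids shared those steps. To separate the two, clip one grid from the remaining box with well-cooled tools and put it straight into a TEM, unmilled, before Friday. Look at thin ice beside the cells by diffraction or in the FFT, ideally loading a known good grid from another dewar alongside it. If only yours has the ring, write off the box, because recooling won't reverse the damage. If it's vitreous, mill the others, but first check the nitrogen level in the clipping station, the transfer routine, and Monday's stage and shield temperatures.

In the meantime, seed directly onto grids if you have a flask ready, let the cells spread overnight, and freeze by Thursday with your usual glycerol dip and 8 s blot. Nothing here calls for changing the prep. Store the new grids away from the suspect dewar, and if you can't screen the old box in time, give Friday's slot to the fresh ones.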